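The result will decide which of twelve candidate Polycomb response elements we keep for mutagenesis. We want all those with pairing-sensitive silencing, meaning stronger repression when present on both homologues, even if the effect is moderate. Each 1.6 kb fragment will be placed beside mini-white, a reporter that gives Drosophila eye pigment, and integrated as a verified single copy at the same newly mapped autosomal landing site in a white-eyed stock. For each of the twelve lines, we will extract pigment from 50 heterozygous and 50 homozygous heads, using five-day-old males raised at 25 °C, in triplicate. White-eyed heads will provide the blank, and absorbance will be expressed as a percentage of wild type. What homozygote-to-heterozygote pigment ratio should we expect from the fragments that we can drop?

Two copies of mini-white should make twice the transcript of one, so the tempting answer is two. That requires each copy to work independently and pigment to rise in proportion to expression. Small departures hardly matter when we want only homozygotes that are paler than heterozygotes, but we also want moderate silencing, so the true baseline matters.

The measurement itself looks sound. Sex, age and temperature all affect eye colour, but they are matched, and any male dosage compensation retained by mini-white should act on both genotypes. Background absorbance would pull the ratio towards one, but the white-eyed blank removes it.

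Proportionality is less secure. White encodes part of a transporter for pigment precursors, so pigment levels off once transport stops being limiting. If a heterozygote already makes 60% of wild-type pigment, a ceiling near 100% holds the ratio below about 1.7 without any silencing. In very pale eyes, a threshold in the response could instead make a second copy more than double the pigment. Expressing both values relative to wild type fixes neither problem, because that denominator cancels.

Then there is the newly mapped site. Drosophila homologues pair in somatic cells, so neighbouring enhancers or silencers can make paired reporters more or less active regardless of our fragment. Using one site makes this influence common to all twelve lines without revealing its size. If the reporter alone gave 3.0, a fragment causing one-third extra repression on pairing would give 2.0, and we would wrongly discard it. Nor can the twelve safely supply their own baseline, since most might be active.

We should therefore expect dispensable fragments to match the ratio of mini-white alone at this site, which could lie well above or below two. We cannot predict the direction, but can be confident that assuming two risks misclassifying moderate elements. Let us measure a line carrying a neutral 1.6 kb insert at the same site alongside the candidates, and drop only those whose ratios convincingly reach its value.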